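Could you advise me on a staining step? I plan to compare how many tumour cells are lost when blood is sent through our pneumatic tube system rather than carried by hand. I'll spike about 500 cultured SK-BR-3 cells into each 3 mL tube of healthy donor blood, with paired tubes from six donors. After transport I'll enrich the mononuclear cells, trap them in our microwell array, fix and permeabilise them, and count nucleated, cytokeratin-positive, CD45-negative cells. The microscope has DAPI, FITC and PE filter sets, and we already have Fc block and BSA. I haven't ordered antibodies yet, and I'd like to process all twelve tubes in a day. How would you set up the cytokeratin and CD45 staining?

Think first about what the stain has to distinguish. Each tube contains at most about 500 tumour cells among a few million mononuclear cells. SK-BR-3 cells are large and normally rich in simple epithelial keratins, while lymphocytes and monocytes carry plenty of CD45. You therefore have two abundant targets and two available channels besides DAPI.

Would directly labelled antibodies be too dim? That can matter for patient tumour cells with little keratin, but it is unlikely with this cultured line. Secondary antibodies would add brightness you probably do not need, along with extra washes that could dislodge cells from the wells. Since cell loss is your measurement, and you have twelve tubes to finish, fewer washes are a real advantage.

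Next comes the choice of colours. PE is bright and suits CD45, where a weakly stained leukocyte could be mistaken for a negative one. FITC should be adequate for keratin. Some FITC signal can leak into the PE channel and make a tumour cell look CD45-positive, but suitable filters and sensible exposures usually keep this small.

Monocytes can bind antibodies nonspecifically, though your Fc block and BSA address that, and their CD45 signal should exclude them anyway. Fixation can damage some CD45 epitopes, but choosing a clone validated for fixed cells avoids a separate surface stain. Transport might damage tumour cells, yet keratin filaments are fairly durable, so I would expect intact cells to remain recognisable in both arms.

I would order a FITC-conjugated pan-cytokeratin antibody covering keratins 8, 18 and 19, and a PE-conjugated anti-CD45 suitable for fixed cells, such as HI30. After formaldehyde fixation and mild permeabilisation, block with Fc block and BSA, apply both antibodies with DAPI for about 45 minutes in the dark, and wash gently. Beforehand, run one spiked and one unspiked sample to set exposures and thresholds, including any leakage into PE, and then keep those settings fixed. On the day, stain each donor's pair together from the same cocktail. I am confident that this ordinary one-step stain will serve your comparison well.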